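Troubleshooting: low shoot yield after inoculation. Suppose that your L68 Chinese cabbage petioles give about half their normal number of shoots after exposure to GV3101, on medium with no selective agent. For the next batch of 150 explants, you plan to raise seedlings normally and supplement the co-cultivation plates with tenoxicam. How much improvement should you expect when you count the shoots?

Expect no gain from 50 µM tenoxicam in those plates, or in shoot induction medium. Move it to the germination medium, grow the seedlings on it for 4–5 days, and omit it from then on. This gives about 40% more shoots, which would lift half your normal yield to roughly 70% of normal. Run a solvent-only batch alongside, and record which explant produces each transgenic shoot, because a larger total need not contain more lines. Continue with the pretreatment if it delivers more independent transgenic shoots.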